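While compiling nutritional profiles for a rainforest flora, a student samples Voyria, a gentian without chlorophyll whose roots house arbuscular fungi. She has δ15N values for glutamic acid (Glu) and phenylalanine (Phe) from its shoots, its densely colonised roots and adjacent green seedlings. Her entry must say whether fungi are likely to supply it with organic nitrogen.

**What would most people calculate first?**

They would derive trophic position from Glu minus Phe, probably obtaining an ordinary producer's value.

**Why would that mislead her?**

Fungus-fed plants enrich Phe, perhaps by 10–20‰ on limited evidence, while scarcely altering Glu. This masks the fungus's earlier Glu enrichment.

**What should she calculate instead?**

For each amino acid, she needs shoot minus seedling mean and shoot minus root, her rough fungal proxy. Uptake is supported, though unproven, if both clearly exceed seedling variation and Phe gains more than Glu over the roots.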